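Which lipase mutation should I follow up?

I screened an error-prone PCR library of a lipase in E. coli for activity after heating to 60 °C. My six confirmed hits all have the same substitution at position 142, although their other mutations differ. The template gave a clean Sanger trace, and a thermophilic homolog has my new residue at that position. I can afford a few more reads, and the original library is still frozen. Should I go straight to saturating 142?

Spend those reads on the frozen library first. Plate it with just the plasmid's antibiotic, pick four colonies without assaying them, and sequence the gene.

You are asking whether most clones had the 142 change before you heated anything. That can happen when a template subpopulation too small to show in a trace takes over during PCR or cloning. The polymerase scatters further mutations over its copies, so differing backgrounds don't prove separate origins. The homolog doesn't tell you what your screen favored, either.

If 142 turns up in the random colonies, regard it as probable background and look harder at the mutations that distinguish your hits. If it doesn't, it is unlikely to have dominated, but read more colonies before calling it enriched. Four will miss a variant present at 20% about two times in five.

There is little evidence on how often such takeovers happen, so let your own constructs decide. Put 142 and each other candidate singly into a colony-purified, sequenced parent, and repeat the heat assay beside that parent in fresh cells. Try any that fail in combination with 142.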